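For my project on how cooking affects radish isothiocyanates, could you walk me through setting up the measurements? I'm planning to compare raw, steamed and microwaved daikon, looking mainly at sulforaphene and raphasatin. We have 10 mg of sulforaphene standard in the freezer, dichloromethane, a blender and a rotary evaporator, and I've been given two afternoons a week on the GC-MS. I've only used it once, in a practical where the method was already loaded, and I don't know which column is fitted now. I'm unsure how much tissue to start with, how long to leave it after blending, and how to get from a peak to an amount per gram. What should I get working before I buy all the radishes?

Get a repeatable sulforaphene peak first, then practice on one daikon. Sulforaphene can degrade in a hot inlet, and possibly in the column, so this is the step most likely to hold you up.

Ask the instrument manager to identify the column and help with setup. A 30 m 5% phenyl column is suitable. Start with a clean deactivated liner, 1 µL splitless at 180 to 200 °C, and helium at 1.5 mL/min. If you have signal to spare, a 20:1 split reduces inlet breakdown. Scan m/z 35 to 300 after a solvent delay.

Ramp the oven from 50 to 150 °C at 10 °C/min and hold until sulforaphene elutes (try 14 minutes), then heat to 250 °C to clear the column. Its close relative sulforaphane can decompose in a hotter column, giving a broad hump or raised baseline just before its peak. Sulforaphene may differ, so drop the hold if a straight ramp gives no hump and the same response relative to the internal standard.

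Prepare standards at about 5 to 100 µg/mL, each containing 20 µg/mL benzyl isothiocyanate as internal standard. Aim for repeat injections within 10%, then try the extraction:

- Blend 20 g of daikon with 40 mL of water.
- Leave it covered at room temperature so myrosinase can form the isothiocyanates. Compare 10, 20 and 30 minutes, since raphasatin also decays in water, then fix the time.
- Add 100 µg of internal standard and extract twice with 30 mL of dichloromethane in glassware in a fume hood, never in the blender. Centrifuge in compatible tubes to break emulsions.
- Dry the lower layers over sodium sulfate and evaporate to 5 mL at 30 °C or below. Going to dryness loses raphasatin.

Plot the standards' analyte to internal standard area ratios against concentration, and read your extracts from that line. Multiply by 5 mL and divide by 20 g, so 40 µg/mL becomes 10 µg/g. Identify raphasatin tentatively by its spectrum and report it as sulforaphene equivalents unless you can buy a standard.

For the real experiment, split at least three roots lengthwise among all treatments. Weigh before cooking, try five minutes of steaming and two of microwaving, and cool before blending. Low results may reflect destroyed myrosinase, which you can check by adding the enzyme to a cooked duplicate.

If sulforaphene stays erratic, switch to C18 HPLC with UV detection near 245 nm.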